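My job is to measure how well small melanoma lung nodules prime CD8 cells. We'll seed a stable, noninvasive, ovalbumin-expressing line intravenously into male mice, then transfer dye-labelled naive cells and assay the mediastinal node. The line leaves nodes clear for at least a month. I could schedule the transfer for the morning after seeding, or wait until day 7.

Waiting would usually raise fears of nodal invasion, but this line stays out of the nodes well beyond my harvest.

What matters more is how close I measure to the act of building the model. The earliest sample seems the cleanest, yet it carries the most of whatever the preparation did. Mine would contain dying injected cells, which probably stimulate antigen-presenting cells. I would overrate the nodules' ability to make effectors.

Nor should I assume that antigen runs out when the debris clears. Small established nodules can activate naive cells in uninvaded nodes about as well as a fresh injection does, while IFNγ production largely fails. That can happen with a stable tumor like ours. Not every lab sees it, so I need to measure both stages.

I'll use day 7, with a day 1 positive control and unchallenged recipients. I'll stain CD69 at 24 hours, before it fades. Parallel mice will provide dye dilution and IFNγ at five days, following five hours with peptide. Activation and division without IFNγ would point to incomplete differentiation.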